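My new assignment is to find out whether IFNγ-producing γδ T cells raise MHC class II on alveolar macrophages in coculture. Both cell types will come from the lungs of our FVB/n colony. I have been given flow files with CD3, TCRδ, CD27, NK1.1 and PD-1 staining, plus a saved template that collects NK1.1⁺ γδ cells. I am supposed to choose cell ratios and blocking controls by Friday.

Ratios mean little until I know which T cells go into the wells. This template would suit C57BL/6J, whose IFNγ-biased CD27⁺ cells carry more NK1.1. Our FVB/n animals carry more of it on IL-17-biased CD27⁻ cells, above all lung Vγ6⁺ cells. I could see no macrophage response and dismiss the idea without ever having added the intended population.

So I will rebuild the template to collect all viable, single CD27⁺ γδ T cells, using a fluorescence-minus-one control for the cutoff. I will not demand NK1.1 as well, since that sacrifices cells without any proven advantage. CD27⁻ cells get their own comparison wells.

The strain difference is not extensively documented, and CD27 is an imperfect guide. I will therefore test both fractions for IFNγ and IL-17A following a three-hour incubation with PMA, ionomycin and brefeldin A, using spare aliquots.

Only part of the roughly 5,000 γδ cells per lung will qualify, which means pooled lungs and small wells. Pilot yield will set the ratios, each with anti-IFNγ and isotype controls, alongside macrophages alone.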